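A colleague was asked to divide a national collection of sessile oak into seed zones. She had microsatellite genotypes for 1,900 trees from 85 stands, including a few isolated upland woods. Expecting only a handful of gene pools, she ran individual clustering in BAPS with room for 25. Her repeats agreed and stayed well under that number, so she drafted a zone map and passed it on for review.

The map is premature. Allowing 25 clusters also restricts the search's opening split, so every repeat could have absorbed a mildly distinct upland wood. She should cluster whole stands, using the same trees, loci and model, and compare log marginal likelihoods. Stand groupings are tree groupings too, so a better stand score proves that her search fell short. She should then push the allowance into the hundreds, or start from the stand solution if possible, until the tree-level score catches up and ceases to improve. The zones should follow the highest-scoring partition.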